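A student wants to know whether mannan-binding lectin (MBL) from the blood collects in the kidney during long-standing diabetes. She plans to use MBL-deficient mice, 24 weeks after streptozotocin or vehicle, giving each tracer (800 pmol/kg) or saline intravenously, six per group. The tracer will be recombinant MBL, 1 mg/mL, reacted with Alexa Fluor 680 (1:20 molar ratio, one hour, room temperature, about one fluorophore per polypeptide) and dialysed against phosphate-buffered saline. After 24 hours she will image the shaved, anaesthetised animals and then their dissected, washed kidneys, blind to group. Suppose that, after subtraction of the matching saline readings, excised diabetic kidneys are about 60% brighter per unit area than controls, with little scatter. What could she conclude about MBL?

She could conclude that circulating MBL collects more in long-term diabetic kidneys than in controls, with about 60% more tracer signal per unit area at 24 hours.

Could the dye have changed how MBL behaves? About one fluorophore per polypeptide is light labelling, spread over many lysines, and is unlikely to disrupt the disulfide-linked oligomers or their multiple sugar-binding sites. Both groups also receive the same preparation, and any loss of binding would tend to shrink the difference. Saline subtraction accounts for autofluorescence, imaging washed, excised kidneys removes interference from overlying tissue, and the mice have no MBL of their own to compete. The result therefore supports increased renal accumulation, leaving its mechanism open.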